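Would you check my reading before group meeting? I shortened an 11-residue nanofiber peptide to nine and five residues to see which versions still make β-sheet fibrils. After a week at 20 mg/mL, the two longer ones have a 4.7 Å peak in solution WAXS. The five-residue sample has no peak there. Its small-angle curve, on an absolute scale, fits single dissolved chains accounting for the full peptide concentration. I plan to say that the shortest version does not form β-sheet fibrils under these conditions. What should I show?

The telling detail is that single chains account for all of your shortest peptide. A missing 4.7 Å reflection misleads when fibrils are present but their sheets pack differently, sometimes giving a peak near 6 Å instead. Your sample has no appreciable assemblies in which that could happen, so your reading stands. Overlay the three buffer-subtracted WAXS curves, mark the strand peak, and put the single-chain fit beside them. Report that the 11- and nine-residue peptides retain β-sheet order, while the five-residue peptide remains unassembled at this concentration and age.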